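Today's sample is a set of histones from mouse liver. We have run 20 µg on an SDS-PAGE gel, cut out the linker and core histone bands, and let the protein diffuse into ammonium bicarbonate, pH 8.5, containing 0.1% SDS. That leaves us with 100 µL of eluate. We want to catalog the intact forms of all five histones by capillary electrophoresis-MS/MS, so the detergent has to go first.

Precipitate with trichloroacetic acid, or TCA, at about 25%, before any acetone touches this sample. You may have learned to remove SDS with acetone alone, but here that can leave H1 undetectable and create satellite peaks 98 Da apart that resemble proteoforms. Base probably condenses acetone into products that react with protein. Neither ice nor speed reliably protects you.

So, drip in 33 µL of 100% (w/v) TCA, invert, and leave the tube on ice for 30 minutes. Spin at 10,000 × g for 10 minutes at 4 °C and remove the liquid. Your pellet is now acidic, which should make acetone safer. Wash twice with 500 µL of ice-cold acetone, spinning cold at 16,000 × g for 5 minutes each time. Air-dry for 20 minutes, dissolve in 100 µL of LC-MS water, and vacuum-dry. Only then add 50 mM ammonium acetate, pH 9.

The evidence here is limited, so process a five-histone standard too. Compare it with untreated standard to confirm that H1 survives and no satellites appear.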